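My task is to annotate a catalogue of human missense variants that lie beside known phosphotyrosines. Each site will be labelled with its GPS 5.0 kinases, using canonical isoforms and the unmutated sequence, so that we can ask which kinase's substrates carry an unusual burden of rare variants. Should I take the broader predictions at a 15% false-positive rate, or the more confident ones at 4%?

Confidence is appealing, but this is a comparison among categories, and it works only if their memberships differ. Pruning can erode that difference. Should the strongest members of each category also belong to the others, I would be cutting away the distinctive edges and keeping a common centre.

My categories are kinases, and their members are sites. For these particular tyrosine models, the direction is known: the sets are more alike at 4% than at 15%, and the resemblance crosses family boundaries. Possibly the best scores gather on sites that have been studied most. At 4%, a few variant-rich sites in that centre could make many kinases look burdened, and I might describe several affected pathways on the strength of one signal.

I will start with 15%, then, and measure how much it helps. That means generating sets at 15%, 9% and 4%, and tallying the kinases that share at least half of their combined sites with some partner. To look for study bias, I will bin sites by how many databases list them, and compare kinases per site at 4% between adjacent bins with Kolmogorov-Smirnov tests. I will keep 15% if it has the lowest tally and covers enough of the catalogue, and assign burden jointly wherever kinases still overlap strongly.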